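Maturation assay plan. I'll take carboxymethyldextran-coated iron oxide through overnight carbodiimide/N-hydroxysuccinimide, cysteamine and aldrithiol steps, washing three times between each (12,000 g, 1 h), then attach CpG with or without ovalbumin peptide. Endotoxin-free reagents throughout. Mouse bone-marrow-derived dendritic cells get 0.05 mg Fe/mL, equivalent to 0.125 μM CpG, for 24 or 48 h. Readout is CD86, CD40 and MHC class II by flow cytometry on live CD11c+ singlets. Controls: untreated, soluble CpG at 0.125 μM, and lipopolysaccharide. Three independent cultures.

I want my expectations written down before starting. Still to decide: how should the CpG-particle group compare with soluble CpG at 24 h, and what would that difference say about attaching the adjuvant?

Your particle wells differ from the soluble wells by the iron oxide, coating and linker as well as by attachment, and subtracting untreated cells will not cancel those. Could the carrier explain the maturation? It would have to rival a TLR9 agonist. With endotoxin-free reagents, repeated washes and 50 μg Fe/mL, dextran-coated iron oxide is usually a weak stimulus, and residual linker should add little. I would expect a small shift at most, which a linker-treated, CpG-free well would confirm.

The other assumption is that both groups receive 0.125 μM CpG. If that figure comes from the input, incomplete coupling would leave the particles underdosed and understate their advantage, so base it on measured loading. Particles may also settle onto the cells, but that is part of how attachment changes delivery.

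I would write down that CpG particles, with or without peptide, will give higher CD86 and CD40 than soluble CpG at 24 hours, since this soluble dose is probably submaximal and particles concentrate CpG in endosomes. MHC class II should rise less distinctly because it starts high. That difference would mean attachment preserves CpG activity and improves its delivery, without showing that each molecule is intrinsically more potent at TLR9.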